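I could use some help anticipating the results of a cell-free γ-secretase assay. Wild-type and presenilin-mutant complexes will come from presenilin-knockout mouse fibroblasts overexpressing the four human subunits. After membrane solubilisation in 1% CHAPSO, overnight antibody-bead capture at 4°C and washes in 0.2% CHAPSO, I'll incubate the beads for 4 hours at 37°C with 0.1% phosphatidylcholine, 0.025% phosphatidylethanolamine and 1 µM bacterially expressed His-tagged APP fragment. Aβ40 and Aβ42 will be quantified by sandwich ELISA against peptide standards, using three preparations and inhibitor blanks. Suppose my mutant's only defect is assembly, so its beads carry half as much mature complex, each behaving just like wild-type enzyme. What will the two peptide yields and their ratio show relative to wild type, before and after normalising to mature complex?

With half as much mature complex on the beads, you should get about half as much Aβ40 and half as much Aβ42 after subtracting the inhibitor blanks. Both fall by the same factor, so their ratio stays at the wild-type value. Yield should track enzyme amount because bead-captured γ-secretase turns over slowly and should consume only a small fraction of 1 µM substrate in 4 hours.

The thing that might seem to upset this is the artificial environment. γ-Secretase trimming is sensitive to detergent and lipid composition, so CHAPSO with added phosphatidylcholine and phosphatidylethanolamine may give a different Aβ42/Aβ40 ratio from that in intact cells. To alter your comparison, however, it would have to affect mutant and wild-type complexes differently. They receive identical treatment, and you have specified that each assembled mutant complex behaves like wild type. Any shift in cleavage therefore applies equally to both and cancels when you express one relative to the other.

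So the simple prediction stands. Before normalisation, Aβ40 and Aβ42 will each be about 50% of wild type, and Aβ42/Aβ40 will be about 100% of the wild-type ratio. After normalisation to mature complex, both yields will return to about 100%, and the ratio will again be unchanged, because both peptides are divided by the same number. That is the pattern expected from fewer enzymes, each working normally.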